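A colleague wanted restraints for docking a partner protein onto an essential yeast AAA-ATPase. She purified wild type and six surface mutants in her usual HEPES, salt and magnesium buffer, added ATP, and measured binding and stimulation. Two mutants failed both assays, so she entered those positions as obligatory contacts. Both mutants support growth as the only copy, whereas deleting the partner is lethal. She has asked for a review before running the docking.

These restraints are premature, since growth suggests both mutants may still bind. Purification without nucleotide can abolish binding and stimulation together, despite ATP added later, and can also disguise defects in apparently normal mutants.

She should remake all seven proteins, processing half of each harvest with 1 mM ADP in every buffer and half without. She should then retest at equal final ADP against similarly prepared wild type. Binding in either preparation removes the case for an obligatory contact. How widely this effect occurs is unknown, but the paired preparations will test it for her enzyme.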